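An anatomist would naturally assume that careful counting gives a retina's true cell density. But flattening the tissue for the microscope means dissecting it, which removes some of the sparsely populated rim. The remainder looks too dense, while the total count comes out too low.

A microbiologist likewise trusts the bacteria counted from a rinsed root. Yet strains that grow in thick clumps lose much of that growth in the rinse, so excellent colonizers look ordinary. In both cases, preparation discards a particular kind of material, and the remainder misrepresents the whole.

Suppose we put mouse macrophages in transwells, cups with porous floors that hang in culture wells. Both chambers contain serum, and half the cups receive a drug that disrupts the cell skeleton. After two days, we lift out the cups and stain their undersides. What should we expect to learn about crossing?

Lifting the cup acts as the rinse, and loosely anchored cells are the clumps. Expect a minimum estimate, possibly lowest where the drug weakens attachment. It could seem to block a journey that cells actually completed.

Carcinoma cells are known to cross and then fall into the well, sometimes in greater numbers while underside counts stay level. For macrophages this is a suspicion, but unlike a trimmed rim, the missing material is easily examined. Keep the wells, count the floating and settled cells, and scale microscope counts to each surface's area. Unless these cells are negligible in both groups, add them to the underside total.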